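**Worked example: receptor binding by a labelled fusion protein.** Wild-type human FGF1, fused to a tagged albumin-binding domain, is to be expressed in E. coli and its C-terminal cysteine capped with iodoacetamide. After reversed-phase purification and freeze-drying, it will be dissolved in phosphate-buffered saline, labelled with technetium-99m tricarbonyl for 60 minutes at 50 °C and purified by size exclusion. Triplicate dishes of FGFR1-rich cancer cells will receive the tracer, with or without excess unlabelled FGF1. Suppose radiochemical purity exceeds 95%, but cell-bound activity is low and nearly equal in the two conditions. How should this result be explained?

Let's ask what this procedure takes for granted. Reversed-phase purification, freeze-drying and an hour at 50 °C suit small, robust scaffolds such as affibodies, which refold readily and have no cysteines except the one we add. Does FGF1 share those properties?

Wild-type FGF1 is only marginally stable. Without heparin, it unfolds at roughly 40 to 50 °C and tends to aggregate once unfolded. We have already exposed it to organic solvent and probably acid, and now we hold it around or above its melting point for an hour without a stabilizing ligand. Losing most of the active protein is therefore likely. It also has three native cysteines, which can form wrong disulfides when exposed, or be alkylated during capping, hindering refolding further.

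Does 95% radiochemical purity reassure us? It tells us that technetium is attached to protein, but the tag can bind metal whether or not FGF1 is folded. A desalting column will also collect soluble aggregates and misfolded monomer along with native protein.

We should consider whether competition simply failed because FGF1 also binds abundant cell-surface heparan sulfate. That could leave binding poorly blocked, but we would then expect substantial cell-bound activity. Low counts in both conditions fit an inactive tracer better.

So the likeliest explanation is that preparation, especially the heating, has denatured the FGF1, and we are counting nonspecific background. We should not conclude that the cells lack receptor or that the fusion design cannot bind. We can locate the damage by comparing natively purified, capped, freeze-dried and mock-heated samples for heparin binding and FGFR activation. Then we should purify under native conditions, check for extra alkylation by mass, and label in the cold or at room temperature, for example with a preformed radiolabelled chelate. A stabilized FGF1 variant is another option.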